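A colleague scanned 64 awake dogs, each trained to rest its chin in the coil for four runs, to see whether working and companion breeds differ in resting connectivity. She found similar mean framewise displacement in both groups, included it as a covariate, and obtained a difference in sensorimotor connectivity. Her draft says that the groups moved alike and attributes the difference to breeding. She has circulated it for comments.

The draft establishes only that average displacement was similar. A dog that trembles throughout and one that lies still between swallows can have equal averages but different artifacts.

I would return to the traces. For each run, extract the mean, median, standard deviation, skewness, log maximum, gamma shape and log scale, and the three Hurst estimates from MATLAB's wfbmesti. Add the wavelet variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Average within dogs, standardize across dogs, and run principal component analysis. Compare the breed groups on both features and components.

The essential revision is to covary about five components and check that they suffice. Regress them from connectivity, test whether the features predict the residuals using partial least squares with permutations, and add components while they do. Present the resulting breed effect beside the original, remembering that adjustment can also remove real breed differences.

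Support for this approach comes from humans, so confirm that the loadings agree between halves of the canine sample.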